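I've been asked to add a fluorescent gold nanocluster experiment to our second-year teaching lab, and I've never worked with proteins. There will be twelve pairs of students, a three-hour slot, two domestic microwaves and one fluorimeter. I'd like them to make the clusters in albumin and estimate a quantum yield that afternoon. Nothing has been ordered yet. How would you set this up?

I'd use bovine serum albumin (BSA) and replace the microwaves with a 70 °C water bath, which heats everyone's tubes evenly. Order 10 g of BSA from one lot, 1 g of chloroauric acid trihydrate, sodium hydroxide and tris(bipyridine)ruthenium(II) chloride as the standard. Choose BSA that is at least 98% pure. You don't need the fatty-acid-free grade, which tends to give slightly dimmer clusters.

Dissolve the BSA the day before, swirling to avoid foam, and refrigerate it. Each pair mixes 1 mL of 50 mg/mL BSA with 1 mL of 10 mM gold, stirs for two minutes, adds 0.1 mL of 1 M NaOH and heats for about 30 minutes. A 365 nm torch should reveal red emission. The gold and base are corrosive, so use goggles, gloves and plastic spatulas.

Dilute sample and standard to an absorbance just below 0.1 at 450 nm (you'll need a UV-visible spectrometer), excite there and record corrected emission from 500 to 850 nm with identical settings. Divide each integrated emission by its absorbance, then multiply the sample/standard ratio by 0.040, the standard's yield in aerated water. Expect a few percent.

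The fluorimeter is your bottleneck, so stagger starts, share one standard and book six minutes per pair. Rehearse once and keep that batch as a spare. If you must use the microwaves, try short, low-power bursts in open vessels and calibrate each oven, because overheating cooks the protein.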